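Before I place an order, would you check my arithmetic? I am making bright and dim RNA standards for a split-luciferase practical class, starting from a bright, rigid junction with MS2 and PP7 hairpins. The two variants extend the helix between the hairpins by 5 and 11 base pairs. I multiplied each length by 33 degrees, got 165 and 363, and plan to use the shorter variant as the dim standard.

Your arithmetic holds, so order both. That multiplication goes wrong when a length counts nucleotides that supply both strands of a helix, because it then doubles the rotation. Your lengths are already in base pairs and should not be halved.

Five pairs turn the hairpins about halfway round and should give little light. Eleven restore their orientation and should recover some signal, although the extra distance will probably leave that variant below the parent. Junction geometry makes the angles approximate, so compare all three at matched RNA amounts against no-RNA wells before the class.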